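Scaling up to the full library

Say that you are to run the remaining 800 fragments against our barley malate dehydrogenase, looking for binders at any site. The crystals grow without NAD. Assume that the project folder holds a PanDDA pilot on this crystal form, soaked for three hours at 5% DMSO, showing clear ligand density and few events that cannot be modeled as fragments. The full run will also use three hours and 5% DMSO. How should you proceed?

1. Keep the apo crystals. Adding a cofactor is called for when its absence leaves loops disordered, which can fill a PanDDA analysis with false events. The pilot shows that this form gives readable results under these very soaking conditions, so no further comparison is needed.
2. Grow the crystals from the same construct and recipe. PanDDA works best on closely similar crystals, and staying with this form also keeps the NAD pocket available.
3. Soak for three hours at 5% DMSO, since those are the conditions the pilot supports.
4. Flash-cool two crystals per fragment and record their puck positions. The duplicate covers a lost or poorly diffracting sample.
5. Process all datasets against one search model, built as far as the density allows, so that the maps are directly comparable.
6. Run PanDDA and review the events, including any spare density next to a ligand, because binding can stabilize a second protein conformation. Refine the convincing hits and pass them to the chemists.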